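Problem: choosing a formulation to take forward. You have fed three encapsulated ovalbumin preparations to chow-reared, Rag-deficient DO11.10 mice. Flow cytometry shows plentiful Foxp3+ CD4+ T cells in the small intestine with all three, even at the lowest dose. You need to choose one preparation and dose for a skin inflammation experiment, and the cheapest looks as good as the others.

Likely cause: much of the signal may predate dosing. In this strain, mice never given ovalbumin can exceed the roughly 10–30% Tregs of wild-type lamina propria, with essentially none in thymus and few in spleen. An inactive preparation could therefore look successful.

Check: measure intestine from untreated and empty-capsule mice on the same chow. The evidence is limited and varies among laboratories, so borrow nobody else's baseline. Confirm that the cells carry the transgenic receptor, are absent from thymus and decline on purified casein diet. Helios, Neuropilin-1 and DNA demethylation cannot reveal their origin, because all three can look thymic.

Remedy: repeat the comparison on purified diet, ideally begun before weaning, and retain the controls because some background persists. For each tissue, subtract the diet-matched empty-capsule mean from the treated mean, for both percentages and absolute counts. Shortlist preparations by that increase.

Confirm: choose by protection against ovalbumin challenge relative to those controls. Background Tregs can be present without preventing skin inflammation, so Foxp3 staining alone does not establish tolerance.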